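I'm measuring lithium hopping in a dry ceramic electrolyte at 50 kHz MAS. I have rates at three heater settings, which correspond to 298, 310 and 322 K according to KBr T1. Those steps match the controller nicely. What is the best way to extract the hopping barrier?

Verify the temperatures first. Here, T1 can mirror the controller yet overstate the warming by half, shrinking your barrier by about a third.

At unchanged spinning and flows, measure KBr's T1 and drift-corrected shift (−0.025 ppm/K from a known slow-spinning temperature). They can disagree by around 10 K. Let sealed methanol decide: its peak separation Δ in ppm gives T = 409.0 − 36.54Δ − 21.85Δ², up to 330 K. Fit ln(rate) against methanol's 1/T if another span agrees within 2 K, or else report each scale's barrier. Evidence across labs is mixed, so test your setup.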